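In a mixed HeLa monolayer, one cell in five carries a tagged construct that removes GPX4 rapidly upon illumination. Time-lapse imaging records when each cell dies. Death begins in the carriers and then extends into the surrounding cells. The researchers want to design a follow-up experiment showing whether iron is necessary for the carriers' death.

Start with what a field contains. If f is the fraction of carriers, T their death fraction and N the death fraction of the other cells, total death is fT + (1 − f)N. Here f is 0.2, so the total can fall steeply while T stays unchanged. We must therefore measure T separately, identifying carriers before their tag is degraded.

Next consider access. Carriers probably die using internal iron, whereas spread also requires external iron. Deferoxamine penetrates poorly, so it can lower N without lowering T. Its uptake is slow enough that even hours of preloading may leave T untouched.

It follows that testing T requires a chelator that crosses membranes. Apply 100 µM 2,2′-bipyridyl before illumination and throughout imaging, plot T against time, and compare the area with that for 0.1% DMSO. A reduction supports iron dependence if GPX4 is still removed. Check tolerance without light, and corroborate with 3–5 µM ferrostatin-1 pretreatment, because bipyridyl also binds other metals.

The iron's location is inferred, and results differ among laboratories. Test the prediction by including 100 µM deferoxamine in parallel.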